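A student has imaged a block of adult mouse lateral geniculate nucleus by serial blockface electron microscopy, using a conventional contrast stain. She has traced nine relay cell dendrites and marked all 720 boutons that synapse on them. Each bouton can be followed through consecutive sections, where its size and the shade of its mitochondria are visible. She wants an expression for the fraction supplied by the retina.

Begin with what produces a pale profile. Retinal axons form boutons with pale mitochondria. Interneuron dendrites form F2 boutons of similar volume, whose mitochondria can also be pale or ambiguous. The C boutons with such mitochondria are therefore potentially a mixture, and C/720 may overstate retinal input. A size cutoff cannot separate overlapping volumes, and it discards small retinal boutons. Vesicle shape may be unresolvable.

Separation requires a property that differs between the sources. Because F2 boutons are dendritic, they can receive synapses as well as make them. She should therefore examine each candidate's entire surface and trace its parent.

Let F count candidates with an incoming synapse or a parent dendrite bearing presynaptic sites. Let R count the others whose axons have consistently pale mitochondria. The remainder, U = C − F − R, is unresolved. Since none or all of these could be retinal, the putative fraction runs from R/720 to (R+U)/720. This covers classification uncertainty only.

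The overcount has no established size, and laboratories' findings differ, so she should measure and report F herself.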